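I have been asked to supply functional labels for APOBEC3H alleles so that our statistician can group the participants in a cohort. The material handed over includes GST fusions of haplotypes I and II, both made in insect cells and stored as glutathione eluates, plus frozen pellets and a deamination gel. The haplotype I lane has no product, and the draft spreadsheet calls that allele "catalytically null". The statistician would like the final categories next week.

That label would determine how every carrier is analysed, and it rests on an eluate. Insect-cell GST-haplotype I can lose all measurable activity when it leaves the resin. Before assigning anything, I need to test it while it is still bound. Nobody has established why the loss happens, so I will not rely on a quicker elution or RNase.

1. I will capture both haplotypes and the E56A catalytic mutant on the assay day, because activity also declines on beads at 4°C.
2. I will wash each resin with cold PBS containing 250 mM NaCl, including 1% Triton X-100 at first and then leaving it out.
3. Without eluting, I will suspend the beads to 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
4. I will promptly transfer 18 µL portions through a wide-bore tip, remixing between tubes. Each gets 2 µL of 1 µM fluorescent single-stranded DNA with a lone cytosine after a thymine.
5. I will keep the beads moving for two hours at 37°C, spin them down, and treat the liquid with uracil DNA glycosylase followed by alkali.
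6. From a denaturing gel, I will calculate product/(product + remaining substrate) after subtracting background. E56A and reactions without glycosylase should be blank, while a uracil-containing oligonucleotide exposed to beads should be recovered and cleaved.

I must also match enzyme amounts on a stained gel. On that basis I expect the haplotypes to have similar activities. Haplotype I is roughly tenfold less abundant in human cells, but abundance belongs in its own column.

The elution effect has not been quantified and concerns a single construct, so I will include an equal amount of eluate from my new batch. If the beads work, "catalytically null" comes out of the spreadsheet, whatever the eluate does.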